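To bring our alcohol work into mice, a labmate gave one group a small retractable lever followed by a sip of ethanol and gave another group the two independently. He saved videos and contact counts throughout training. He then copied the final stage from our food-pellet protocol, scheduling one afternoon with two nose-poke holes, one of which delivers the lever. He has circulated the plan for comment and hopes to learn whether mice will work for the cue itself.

The most valuable change is to extend that afternoon to about four daily sessions. His template suits food cues, which many laboratories find effective in one session without any stated habituation. In rats, however, an ethanol cue can fail the first test and support responding on only certain later days, possibly just among sign-trackers, the animals drawn to the lever. That pattern comes from one laboratory and may not transfer to mice, so he should use the series to find out.

Before testing, he should pick out sign-trackers from his videos and counts. A day after training, he can exchange the drinking port for the holes and, if he wishes, allow a short exploration with no lever or ethanol. A pilot should find a length at which poking slows but persists, and those pokes can guide balanced side assignments. This offers no promise of a first-session effect. Novelty has never been established as the reason for the delay, and animals may simply learn the action slowly.

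Over the next four days, ethanol stays off. As starting settings borrowed from rats, the lever appears for 2.5 seconds after each of the first three active pokes and thereafter on a variable-ratio 2 schedule. Inactive pokes are merely counted. A mouse gets 30 minutes from its first active response, or is removed after an hour without one.

His measure of conditioned reinforcement is how far active-minus-inactive responding in paired mice exceeds that in unpaired mice. One analysis should cover group, hole and day, with planned, multiplicity-corrected comparisons that include sign-trackers versus their paired companions. Claims that preference changed require a direct comparison between days.

Before reporting a negative result, he should examine each hole's daily counts for a preference that rose and subsided. He should also score contacts with the earned lever, which can reveal attraction early without proving reinforcement. Finally, any link between training contacts and active pokes needs checking within groups, because combining them can exaggerate it.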